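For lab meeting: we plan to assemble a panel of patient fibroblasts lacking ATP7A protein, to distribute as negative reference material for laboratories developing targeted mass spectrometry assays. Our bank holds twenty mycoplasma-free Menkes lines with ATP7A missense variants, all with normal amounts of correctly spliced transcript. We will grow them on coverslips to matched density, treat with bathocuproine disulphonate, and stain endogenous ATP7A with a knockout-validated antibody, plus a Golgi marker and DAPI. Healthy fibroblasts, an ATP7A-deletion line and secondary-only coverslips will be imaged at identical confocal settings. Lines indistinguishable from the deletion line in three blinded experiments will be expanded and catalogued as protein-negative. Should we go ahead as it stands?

We want to infer that a line which looks like the deletion line contains no ATP7A. Nonspecific staining is well covered by the validated antibody and the deletion and secondary-only controls. Matched density, fixed settings and blinding deal with most imaging bias. A substitution could disrupt the epitope, although that should affect only variants in or near the region recognised.

The larger difficulty is how our candidates differ from the controls. The deletion line cannot make the protein, whereas all twenty candidates have normal amounts of correctly spliced message and should translate it. Some variants will be degraded quickly, but degradation usually leaves a residual pool.

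Would we see that pool? Copper chelation concentrates wild-type ATP7A in the trans-Golgi network, making our healthy control especially easy to detect. A misfolded variant retained in the endoplasmic reticulum, or one stranded at the plasma membrane, need not respond that way. The same amount of protein spread across a large, flat fibroblast can sink into background. The treatment thus sharpens the positive control without establishing that we can detect dispersed mutant protein. Repeating the experiment three times would reproduce that blind spot.

We also have to consider what recipients will measure. They will digest cells, probably grown without chelator, and detect peptides regardless of where the protein sat or whether it folded. Nearly all of those peptides are unchanged by a single substitution. A line we called negative could give a true ATP7A signal, which a laboratory might mistake for interference or build into its blank.

We should not go ahead as it stands, because the screen carries a substantial risk of cataloguing protein-containing lines as negative. We should build the panel from the deletion line and other genetic nulls, and confirm each by targeted mass spectrometry of several ATP7A peptides in the material as it will be shipped, stating the detection limit.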